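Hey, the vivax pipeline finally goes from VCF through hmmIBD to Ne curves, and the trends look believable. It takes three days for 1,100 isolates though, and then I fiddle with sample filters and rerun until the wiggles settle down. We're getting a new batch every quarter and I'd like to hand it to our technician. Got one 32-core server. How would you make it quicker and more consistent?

I'd parallelise the IBD step and freeze the sample filters. Rerunning until the wiggles settle costs time and risks selecting the curve you expected.

Time each stage once, but hmmIBD is the likely bottleneck, since it handles your roughly 600,000 pairs on one core.

- Switch to hmmibd-rs, a multithreaded reimplementation, with about 30 threads. That should bring this step down to hours. Confirm agreement on 100 isolates, and carry over your vivax recombination rate, since the defaults are for falciparum.
- If you prefer to keep hmmIBD, split the pairs into 30 lists using its -g option and run them with GNU parallel, supplying the same allele frequency file through -f. Avoid splitting by chromosome, because it fits relatedness across the genome.
- Fix the filters in one configuration file. Reasonable starting points are biallelic core SNPs, minor allele frequency of at least 1%, calls with at least five reads, under 10% missingness and Fws of at least 0.95.
- Apply relatedness filters after IBD calling, so changes are cheap. Keep the best-covered isolate per cluster sharing over 90% of the genome, and one per patient, because relapses often contain clones or siblings. If your wiggles include an IBDNe dip near generation 20, siblings in different patients may contribute. That link is uncertain, especially in vivax, so compare pruning at 50% and 25% once. Overpruning can inflate recent Ne, so check your threshold on a simulated smooth history, then freeze it.
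- Freeze the SNP list, frequencies and selection masks, then compute only pairs involving new isolates. Adding 100 means about 115,000 new pairs instead of 720,000. Rebuild annually, or when a new region joins.
- Estimate Ne separately for distinct populations, with a fixed seed and segment cutoff, usually 2 cM. Show bootstrap intervals and about 20 runs on random 80% subsets, so unstable wiggles are visible as uncertainty.

Wrap it in Snakemake with a versioned container, so the technician updates a sample sheet and runs one command. Have it report exclusions, a PCA, sharing along the genome and the new curve over the previous one. Agree when to call you, such as over 20% of a batch failing sequence QC or a new cluster appearing. For the handover, have them reproduce your current analysis unaided.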